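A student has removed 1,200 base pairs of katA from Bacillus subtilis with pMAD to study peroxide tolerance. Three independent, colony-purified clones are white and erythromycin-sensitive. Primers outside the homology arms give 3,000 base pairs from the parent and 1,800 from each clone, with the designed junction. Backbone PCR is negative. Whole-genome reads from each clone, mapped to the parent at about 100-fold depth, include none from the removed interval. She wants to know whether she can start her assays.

The answer follows from working out what each possible genome would produce.

Start at the native locus. Excision either restores the parental allele or leaves the deletion. Restoration predicts a flanking product of 3,000 base pairs, whereas deletion predicts 3,000 − 1,200 = 1,800. Her products and junction sequences match the deletion.

Next consider the vector. A cell that retained pMAD would normally be blue on X-gal, resist erythromycin and give a backbone product. Her clones do none of these things, so the plasmid has been lost.

A further possibility arises when those are the only data. A clone can gain a copy of the target elsewhere during pMAD construction, even from a single-copy parent. It would give the same junction and vector results, and the copy might mask the phenotype if expressed. The evidence for this is sparse and gives no frequency, but it ordinarily justifies a PCR with both primers inside the deleted sequence.

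Here, however, the whole genome has been sampled. Sequencing reads come from DNA regardless of its position, and they align to the matching sequence in the reference. A copy of katA anywhere in a clone would therefore put reads on the katA interval of the parental reference. Their expected number is approximately:

reads = depth × interval length ÷ read length

With reads of 150 bases, for example, one copy would supply about 100 × 1,200 ÷ 150 = 800 reads. She has none, and chance sampling cannot reasonably explain that gap. The deleted sequence is absent throughout the genome, so an internal PCR would only repeat a question already answered.

She can accept the three clones and proceed as planned. She should freeze stocks from the verified cultures, grow the clones and the parent to the same growth stage, and measure their peroxide tolerance side by side with untreated controls. The results can be read in the usual way, as the phenotype of a katA deletion.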